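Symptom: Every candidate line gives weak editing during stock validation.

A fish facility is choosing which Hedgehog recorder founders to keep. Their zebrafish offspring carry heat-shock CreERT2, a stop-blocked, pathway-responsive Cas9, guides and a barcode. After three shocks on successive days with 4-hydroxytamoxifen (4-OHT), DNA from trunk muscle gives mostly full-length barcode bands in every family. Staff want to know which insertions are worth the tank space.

Likely cause: Isolated shocks supply CreERT2 only fleetingly, so even good insertions can stay locked.

Remedy: Retest before discarding founders. Give 8-hour embryos 35 minutes at 37°C, then continuous 10 µM 4-OHT. At 24 hours, place each in a PCR tube with 100 µl of drug solution. Program 16 cycles, alternating 25 minutes at 37°C with 45 at 28.5°C, with the lid unheated. Replenish the drug after four cycles.

Verification: Expect more editing and bigger deletions. This schedule is unproven in these lines, so compare sequences and survival with single-shock clutchmates.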